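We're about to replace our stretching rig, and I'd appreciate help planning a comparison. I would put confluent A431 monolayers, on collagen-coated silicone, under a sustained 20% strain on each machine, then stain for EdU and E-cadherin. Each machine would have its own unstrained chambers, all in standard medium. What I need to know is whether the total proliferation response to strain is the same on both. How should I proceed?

Divide each machine's strained EdU-positive fraction by that of its own unstrained chambers, and compare those ratios across independent platings. Inhibiting focal adhesion kinase becomes relevant when you want the junctions' share of the response, since stretch can mask their restraint on A431 growth. That finding varies between labs and would need checking with and without inhibitor in your cells. You are comparing total responses, though, and untreated cultures measure exactly that. Decide beforehand how large a difference you would accept, seed both rigs from one suspension, and go ahead in standard medium.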